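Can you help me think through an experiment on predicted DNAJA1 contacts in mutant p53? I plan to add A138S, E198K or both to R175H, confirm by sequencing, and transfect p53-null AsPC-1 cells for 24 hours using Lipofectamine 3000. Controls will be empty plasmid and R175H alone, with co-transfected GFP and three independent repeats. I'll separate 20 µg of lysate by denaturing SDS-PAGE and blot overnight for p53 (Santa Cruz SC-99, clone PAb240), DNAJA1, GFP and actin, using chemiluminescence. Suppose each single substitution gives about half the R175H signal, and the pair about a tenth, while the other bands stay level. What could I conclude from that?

If this result misled you despite level GFP and actin, the first place I'd look is detection, because neither control shows whether the antibody recognises each variant equally. Could A138S make p53 invisible? PAb240 recognises a short linear epitope around residues 213–217. Position 138 is far away in sequence, and 198 is also outside it. The antibody's preference for mutant conformations reflects burial of that epitope in folded p53, and SDS denaturation exposes it in all your variants. Binding would have to fall by half for each substitution and tenfold for the pair, which is very unlikely here.

The other step those controls cannot see is recovery of p53 into the lysate. R175H is already prone to aggregation, and further substitutions could move it into a discarded pellet while GFP and actin remain soluble. Explaining the double mutant that way would require losing about 90% of the otherwise recoverable protein. That is unlikely with direct SDS lysis, though worth one pellet blot if you use a mild detergent and clarify the extract.

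You could reasonably conclude that each substitution lowers the steady-state level of R175H p53, and that together they lower it further, without an evident change in transfection efficiency, loading or DNAJA1 abundance. Independent effects would predict about a quarter of the signal, so a tenth hints at synergy, but I wouldn't claim that without a dilution series establishing the linearity of the chemiluminescence.

The pattern fits the idea that these residues help DNAJA1 bind and protect mutant p53 from degradation. It does not itself establish contact or faster turnover, because the substitutions could reduce abundance independently of DNAJA1. I'd follow with a cycloheximide chase and proteasome rescue, then co-immunoprecipitation at comparable p53 levels. If your model is right, DNAJA1 depletion should lower R175H substantially while having little further effect on the double mutant.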